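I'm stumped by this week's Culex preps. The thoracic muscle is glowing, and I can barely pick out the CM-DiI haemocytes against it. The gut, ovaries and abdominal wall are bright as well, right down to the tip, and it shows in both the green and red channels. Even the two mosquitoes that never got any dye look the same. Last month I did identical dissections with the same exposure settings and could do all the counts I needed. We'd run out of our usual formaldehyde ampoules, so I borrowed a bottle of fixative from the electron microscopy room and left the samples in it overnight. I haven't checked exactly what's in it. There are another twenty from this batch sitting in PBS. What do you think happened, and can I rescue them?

The borrowed fixative almost certainly contained glutaraldehyde, which causes strong green and red autofluorescence throughout tissue, especially overnight. Your undyed mosquitoes fit that, and a partial rescue is realistic.

Check the label first, including for cacodylate, which contains arsenic and makes the washes hazardous waste too. Then try this on two or three labelled samples and an undyed one:

- Open and rinse the preps so the solution can reach the tissue.
- Make 1 mg/ml sodium borohydride in cold PBS immediately before use. Work in a hood with uncapped tubes, as it releases hydrogen.
- Give them three ten-minute treatments in fresh solution, then three good PBS washes.
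- Image the same preps before and after at identical settings. Borohydride can also dim DiI, so judge by how well the cells stand out.

Keep the rest dark at 4°C, and treat them only if the trial works. The abdominal wall is more likely to recover than thick thoracic muscle. Further washing or glycine won't remove much of the glow.

If contrast stays poor, try confocal imaging with spectral unmixing, using an undyed prep as the reference. Otherwise, repeat with fresh 4% formaldehyde for your usual time. I wouldn't pool rescued counts with last month's, because you'll probably miss dim cells.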